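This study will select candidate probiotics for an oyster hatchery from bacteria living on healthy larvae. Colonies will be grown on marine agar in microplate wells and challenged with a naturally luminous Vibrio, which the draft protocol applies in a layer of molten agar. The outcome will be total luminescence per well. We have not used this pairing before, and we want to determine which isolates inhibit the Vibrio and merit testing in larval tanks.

A well's reading is the sum of all its light, wherever the surviving cells lie. An agar layer can leave a luminous margin around a strong producer, which then scores as inactive. If slow movement of hydrophobic antibiotics through agar is responsible, isolates making them would be especially easy to lose.

Delivery format will therefore be decided first. Broth substantially reduces misclassification with a Staphylococcus aureus reporter but changes it little with Escherichia coli Xen14, so neither settles the choice for Vibrio. Both formats will be applied to agar-grown colonies of known Vibrio inhibitors, at least one making a hydrophobic compound, and a fast-growing nonproducer. Each will include Vibrio-only wells and blanks without reporter. Readings and images at 24 and 48 hours will be checked for wrong calls and luminous margins.

Candidates will be run in triplicate, with hits defined as light ≤ blank mean + 4 × blank SD. Because co-culture itself can alter brightness, only hits confirmed by an independent inhibition assay will enter tanks. We will adopt broth provided that its known inhibitors reach background while its nonproducer remains clearly bright.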